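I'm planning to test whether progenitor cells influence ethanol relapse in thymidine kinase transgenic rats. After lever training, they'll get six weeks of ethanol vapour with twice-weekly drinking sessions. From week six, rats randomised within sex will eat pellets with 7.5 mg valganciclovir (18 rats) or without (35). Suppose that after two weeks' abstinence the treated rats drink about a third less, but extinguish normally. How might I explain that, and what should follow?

The likeliest explanation is that progenitors dividing around withdrawal and abstinence contribute to relapse drinking, while extinction learning does not depend on them.

Valganciclovir kills dividing cells that express the kinase, and starting it in week six leaves training and most of dependence induction untouched. Could the treated rats simply have been lighter drinkers? Randomising within sex leaves only chance imbalance. If intake varies between rats by roughly 30–40%, groups of 18 and 35 would typically differ by about 10%, so a gap of a third is unlikely to come from allocation. Your twice-weekly sessions also supply pretreatment intake, which you can include with sex in the analysis to sharpen the estimate. Normal extinction argues against a general learning or motor impairment.

Next, confirm progenitor depletion with Ki-67 or BrdU labelling, and relate it to each rat's drinking. Then test valganciclovir in non-transgenic littermates to tie the effect to ablation, and measure sucrose self-administration to learn whether it is specific to ethanol.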